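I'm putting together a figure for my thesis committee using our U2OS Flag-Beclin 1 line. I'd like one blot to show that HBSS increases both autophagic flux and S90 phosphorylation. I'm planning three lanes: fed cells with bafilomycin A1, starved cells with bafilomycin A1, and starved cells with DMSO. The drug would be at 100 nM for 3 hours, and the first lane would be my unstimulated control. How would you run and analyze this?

Add a lane of fed cells with DMSO, and make that your unstimulated control. In fed U2OS cells, your bafilomycin treatment induces S90 phosphorylation of Flag-Beclin 1 on its own, so measuring against your current first lane could hide part of the starvation response.

With four lanes, you can read flux in each medium by comparing LC3-II between bafilomycin and DMSO. Then probe for phospho-S90 and total Beclin 1 and take their ratio. Base the signaling claim you show your committee on starved DMSO cells versus fed DMSO cells.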